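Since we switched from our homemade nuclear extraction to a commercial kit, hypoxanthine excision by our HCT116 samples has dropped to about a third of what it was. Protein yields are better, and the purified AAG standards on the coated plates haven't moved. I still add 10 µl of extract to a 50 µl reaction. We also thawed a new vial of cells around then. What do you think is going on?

Unless your reactions contain competitor DNA, my best bet is that your 10 µl now delivers enough DNA-binding protein to cover the substrate. Coated wells hold so little DNA that apparent uracil excision can fall above roughly 0.5 µg extract per well. AAG may behave similarly, but that needs checking.

A close second is inhibition by the kit's buffer. Nuclear extraction buffers often contain around 400 mM salt, sometimes with detergent, so making up a fifth of your reaction could add 80 mM salt and weaken AAG's binding to DNA. Your unchanged standards show that the plates and detection are fine, but presumably they meet neither those proteins nor that buffer.

Next is a difference in what the kit extracts. The higher yield may be cytoplasmic or chromatin protein, which lowers activity per microgram, while AAG may be lost to another fraction. Excess genomic DNA may also interfere. The new vial comes last.

One plate should separate most of this. Run a mid-range AAG standard with 10 µl of complete kit buffer, 10 µl of your old final extract buffer, or assay buffer alone. Alongside, test 1.25, 2.5, 5 and 10 µl of kit extract alone, with 1 µg/ml herring sperm DNA, or with an AAG spike, plus any surviving old extract at matched protein.

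If competitor restores activity, include it in all samples and standards, and confirm that activity is proportional to protein. If kit buffer alone suppresses the standard, use less extract or exchange it into your old buffer with a 7 kDa spin desalting column, then remeasure protein. That should rescue existing samples if salt is responsible, although it removes many detergents poorly. If only the extract suppresses the spike, titrate competitor, dilute until activity is proportional to input, and spin viscous preparations hard to clear chromatin. If the spike recovers fully, the extract probably contains less active AAG, so blot the cytoplasmic, nuclear and pellet fractions. Cytoplasmic loss calls for gentler initial lysis, and retention in the pellet for longer salt extraction.

Should that leave it unclear, split one harvest between both methods. Low activity with both points to the cells, so check mycoplasma and identity, and thaw an earlier vial, allowing two or three passages before harvesting at your usual confluence. If you're partway through a study, I'd return to the homemade method to keep the results comparable.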